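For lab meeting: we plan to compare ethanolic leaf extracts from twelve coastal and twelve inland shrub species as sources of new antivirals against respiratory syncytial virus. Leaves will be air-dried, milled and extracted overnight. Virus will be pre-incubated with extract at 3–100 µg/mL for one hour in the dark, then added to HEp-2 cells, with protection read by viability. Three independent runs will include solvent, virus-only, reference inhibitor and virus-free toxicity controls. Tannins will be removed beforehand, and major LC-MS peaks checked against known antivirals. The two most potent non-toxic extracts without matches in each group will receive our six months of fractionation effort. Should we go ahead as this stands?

Our controls cover the ordinary ways of getting a false hit. Solvent effects and toxicity are measured directly, the virus-free wells should expose interference with the viability readout, and three runs protect us from a lucky plate. Tannins would inactivate virus nonspecifically, but we are removing them. So our winners will probably have real activity, and we need to ask whether all four could owe it to the same uninteresting chemistry.

Every sample is a green leaf. Drying and ethanol extraction yield chlorophyll breakdown products such as pheophorbide a, which tannin removal need not eliminate. These pigments enter membranes and generate singlet oxygen in light. RSV is enveloped and cannot repair damage, so it can be inactivated at concentrations that spare HEp-2 cells. That would pass our controls as potent, selective protection in both habitats.

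The dark pre-incubation helps, but covers only that hour. We then dispense pigment-loaded virions onto cells, presumably under cabinet or room lighting. If such a pigment made up just 0.1% of an extract, our top dose would contain about 170 nM. That abundance is a guess, and the light dose is unknown, but photodynamic inactivation is plausible at that concentration. Nor can we count on LC-MS to flag it, since we check only major peaks, and a minor component could carry the activity, though results differ between labs on whether traces of pheophorbide can explain an extract's protection. Selecting for potency without a match could even favour these extracts.

We therefore run a substantial risk of spending six months rediscovering chlorophyll derivatives, and should change the selection step. We can screen as planned, but before choosing four extracts, we should retest the hits with and without pigment depletion, under both normal lighting and light protection throughout. Fractionation should go to those whose activity survives both depletion and darkness.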